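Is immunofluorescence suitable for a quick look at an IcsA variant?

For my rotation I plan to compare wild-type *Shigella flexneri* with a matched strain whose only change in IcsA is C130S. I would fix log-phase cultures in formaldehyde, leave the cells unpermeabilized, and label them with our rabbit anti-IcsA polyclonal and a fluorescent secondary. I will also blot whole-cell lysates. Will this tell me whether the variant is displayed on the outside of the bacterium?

Best answer: Most people would start by staining intact cells with the polyclonal, and for your strain that is the right choice.

The substitutions that make this assay misleading are at IcsA's paired cysteines, C375 and C379. With serine at either position, fixed *S. flexneri* goes dark with at least one polyclonal, even though the protein is exported and blots normally with that antibody. Those mutants call for proteinase K digestion of intact cells, backed up by shedding or a surface tag. Yours changes only C130, the unpaired cysteine, and serine there leaves staining intact, so you can skip that work.

Harvest both strains at the same density, and include an icsA deletion to define background. Fix and label everything together, then image at one exposure. Compare the fraction of labelled cells and their brightness, using the lysate blot to see whether the strains make similar amounts of protein. Go ahead with your protocol, and take staining above the deletion control as surface display of C130S.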